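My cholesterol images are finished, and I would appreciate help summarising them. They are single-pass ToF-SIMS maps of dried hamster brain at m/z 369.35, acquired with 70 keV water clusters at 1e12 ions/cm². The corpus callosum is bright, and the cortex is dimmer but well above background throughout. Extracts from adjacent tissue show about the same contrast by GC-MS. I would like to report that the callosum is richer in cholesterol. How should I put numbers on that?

Calculate regional yields from the images you already have. Draw about five areas within the corpus callosum and five within the cortex, avoiding folds and edges. Divide the m/z 369.35 counts in each by dose times area, average by region, and take the callosum-to-cortex ratio for each animal.

Dim cortex is a concern when it is nearly blank, particularly under Ar/CO2 or C60. Those beams can miss grey-matter cholesterol through poor sensitivity or matrix suppression, and the remedy is to look again with water clusters. Your maps were made with water, and the cortex is clearly detected, so that concern does not apply. The agreement with your extracts supports the straightforward reading, and there is no reason to spend sections on another beam.

Report that the corpus callosum is richer in cholesterol. Give the imaging ratio and its variation between animals beside the GC-MS ratio, and state the beam, energy, cluster size, polarity and dose in your methods.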